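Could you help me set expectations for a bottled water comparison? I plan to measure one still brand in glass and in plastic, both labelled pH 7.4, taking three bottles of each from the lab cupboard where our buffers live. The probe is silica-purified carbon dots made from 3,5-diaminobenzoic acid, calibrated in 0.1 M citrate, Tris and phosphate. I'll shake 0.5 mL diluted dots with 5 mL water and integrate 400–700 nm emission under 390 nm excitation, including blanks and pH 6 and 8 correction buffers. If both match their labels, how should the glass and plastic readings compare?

Let's start with what the fluorimeter sees, which is the brightness of the dots. That depends on their protonation, but also on temperature and dissolved salts, and anything else that glows adds to it. So we ask which of those could differ between glass and plastic.

Temperature could shift brightness by roughly a percent or so per degree, and we would need a gap of several degrees to stand out from ordinary scatter. Here both sets of bottles share a cupboard with the buffers, so everything starts at the same temperature and that worry falls away.

Could the plastic contribute its own fluorescence? Anything leaching into drinking water should be at trace levels, and the usual PET-related compounds absorb mainly well below 390 nm. If we imagine leaving the dots out, we should see little beyond the water's weak Raman band near 450 nm, which the blanks subtract.

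Then we have 0.1 M calibration buffers against dilute, weakly buffered water. That mismatch could move the apparent pH by several tenths or more, and the correction buffers won't remove it. But one brand should have essentially the same minerals in either container, so we get the same offset on both sides.

If both match their labels, we should expect glass and plastic to read the same within bottle-to-bottle scatter, roughly 0.1–0.2 pH unit depending on the calibration slope. Their shared value may sit away from 7.4, which by itself would not show that either label is wrong.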